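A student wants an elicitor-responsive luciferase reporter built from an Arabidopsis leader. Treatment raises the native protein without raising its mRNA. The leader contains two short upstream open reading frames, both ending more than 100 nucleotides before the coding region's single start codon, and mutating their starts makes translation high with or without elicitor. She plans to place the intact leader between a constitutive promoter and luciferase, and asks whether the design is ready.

**1. The usual approach keeps the native junction. When does that fall short?**

It falls short when a leader switches between two closely spaced starts and the payload begins at the second. Even with the first shifted out of frame, ribosomes scanning past it make payload at rest. The starting remedy, supported by only one leader, combines the frameshift with a strong first-start context and about 15 nucleotides of spacer.

**2. Does her leader have that problem?**

No. Its coding region has a single start, and the mutations show that regulation depends on reading frames that end well upstream. There is no close pair of starts to separate. Strengthening or respacing the upstream elements could disturb the control she wants to borrow.

**3. What should she build and measure?**

She should proceed as planned, preserving both upstream reading frames and beginning luciferase at the native main start. She should then measure luciferase activity and mRNA after mock and elicitor treatment. More activity from an unchanged amount of transcript would support translational induction.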